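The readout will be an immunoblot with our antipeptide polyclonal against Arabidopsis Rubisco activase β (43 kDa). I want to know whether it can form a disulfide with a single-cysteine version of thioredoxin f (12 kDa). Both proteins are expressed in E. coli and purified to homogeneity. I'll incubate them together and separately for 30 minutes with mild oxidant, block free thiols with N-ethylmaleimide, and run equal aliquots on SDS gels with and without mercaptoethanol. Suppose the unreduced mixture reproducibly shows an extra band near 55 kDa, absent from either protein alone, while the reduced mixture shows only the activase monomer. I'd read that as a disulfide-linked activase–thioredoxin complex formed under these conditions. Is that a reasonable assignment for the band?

A one-to-one adduct should run near 43 + 12 = 55 kDa, so the size fits. The assignment depends on whether anything else could give a band that requires both proteins and disappears on reduction.

The oxidant can also link each protein to itself. However, an activase dimer would be near 86 kDa, and single-cysteine thioredoxin can form only a disulfide dimer of about 24 kDa. An internal activase disulfide could alter mobility, but such loops usually speed migration, and oxidant alone has its chance to produce them in the activase-only lane. Activase β lacks the regulatory C-terminal cysteines of the α isoform, but an adduct needs only one accessible cysteine elsewhere.

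N-ethylmaleimide adds about 125 Da per modified residue, far too little to explain the shift. It also blocks the free thiols that could form or exchange disulfides once SDS unfolds the proteins, so the linkage should date from the incubation. A noncovalent complex would not be expected to survive SDS, and an irreversible oxidative crosslink would survive mercaptoethanol.

The polyclonal antibody could recognize something besides activase, but the proteins are homogeneous, and a cross-reacting species in either preparation would appear in its separate lane. Keratin can give signals in this region, but would not reproducibly select the unreduced mixture. Mercaptoethanol could affect detection, yet the activase monomer remains visible after reduction. Released thioredoxin should be invisible to this antibody, so seeing only that monomer is the predicted result.

Thioredoxin is thus identified indirectly, but it is the only added partner, it is required for the band, and its mass matches the shift. The experiment can proceed as planned, and the stated pattern would reasonably be assigned to a disulfide-linked activase–thioredoxin complex formed under these conditions.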